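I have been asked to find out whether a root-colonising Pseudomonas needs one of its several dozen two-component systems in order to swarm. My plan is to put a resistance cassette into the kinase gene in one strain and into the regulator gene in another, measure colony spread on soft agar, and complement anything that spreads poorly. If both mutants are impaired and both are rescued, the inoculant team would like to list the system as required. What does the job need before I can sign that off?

Each of my planned mutants keeps the gene for the other half of the pair. I would be removing a function and possibly leaving an unpartnered protein, and complementation reverses both changes together.

With BprRS in Burkholderia, a cassette in either gene impairs swarming, yet disrupting both leaves it vigorous. Cross-talk from the leftover protein might explain that, as might cassette effects on neighbouring genes. I can't assume my Pseudomonas behaves alike, but one extra strain could reverse my answer, so I will build the double mutant.

First I will write down the smallest defect that matters, perhaps a fifth of the parent's diameter. Then I will run the parent, both singles and two independent isolates of the double together, measuring before any swarm reaches the rim. The double counts as normal only if its confidence interval excludes that defect. Intermediate values or disagreeing isolates will mean more replicates and a search for secondary mutations. If I suspect the cassettes, unmarked in-frame deletions are the first thing to try.

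I still need to complement the defective strains, with empty-vector controls and continuous selection, since plasmids can be lost quickly.

Should only the singles fail, I will return each gene alone to the double before blaming the leftover partner. That may take a single-copy or inducible construct. If the defect comes back, I can start probing the mechanism with phosphorylation-site variants.

What I sign depends on the double. If it swarms poorly and restoring both genes rescues it, I will list the system as required. If it matches the parent, I will call the system dispensable under these conditions. If I cannot build it, I will report only what disrupting each gene does.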